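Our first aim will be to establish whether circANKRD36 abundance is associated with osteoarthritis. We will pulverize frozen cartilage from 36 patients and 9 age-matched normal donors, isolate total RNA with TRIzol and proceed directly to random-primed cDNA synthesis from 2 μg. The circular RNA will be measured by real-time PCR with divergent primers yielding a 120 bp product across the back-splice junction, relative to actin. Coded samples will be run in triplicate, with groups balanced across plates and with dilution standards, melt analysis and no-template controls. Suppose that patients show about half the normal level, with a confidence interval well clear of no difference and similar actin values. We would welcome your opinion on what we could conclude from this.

Pulverizing frozen cartilage and extracting it with TRIzol should recover circular and linear RNA together, and random priming copies both. Since there is no poly(A) selection or exonuclease treatment, actin remains a usable reference from the same RNA population.

TRIzol extraction can, however, carry cartilage proteoglycans into the RNA, where they inhibit reverse transcription and PCR. To create this result, they would have to suppress the circle twofold more than actin, specifically in patients. Similar actin values argue against a large difference in inhibition, and normal cartilage, being richer in proteoglycan, should if anything suffer more.

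Genomic DNA can also carry over without DNase treatment. Divergent junction primers ordinarily will not amplify it, although actin primers may detect processed pseudogenes. DNA would have to supply about half the patients' actin signal to account for the difference, which is unlikely for so abundant a transcript. A few reactions without reverse transcriptase would confirm this.

Finally, reverse transcriptase can switch templates or travel repeatedly around a circle, and repeated exons in linear RNA can mimic a back-splice. Copying artefacts should affect both groups similarly and so largely leave their ratio intact. Melt analysis does not prove circularity, so sequencing the product and testing RNase R resistance on a separate aliquot are sensible confirmations of identity, but nothing here suggests a wrong target.

The reasonable conclusion is that circANKRD36 is about half as abundant, relative to actin, in osteoarthritic cartilage as in age-matched normal cartilage, which establishes the association sought in this sample. It does not show whether the decrease is a cause or a consequence of disease, or whether it reflects less back-splicing or less transcription of the host gene. Measuring linear ANKRD36 in the same cDNA would address the latter question.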